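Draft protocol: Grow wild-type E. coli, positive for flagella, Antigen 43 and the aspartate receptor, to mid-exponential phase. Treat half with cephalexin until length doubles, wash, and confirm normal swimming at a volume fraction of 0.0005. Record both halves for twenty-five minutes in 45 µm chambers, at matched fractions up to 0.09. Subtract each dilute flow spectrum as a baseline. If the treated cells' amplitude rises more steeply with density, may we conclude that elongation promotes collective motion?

Comments: Both safeguards, the swimming test and the baseline, come from samples in which encounters are rare. A side effect that requires encounters would escape both, and would grow with density just as the desired signal does.

The candidate here is cell-to-cell sticking. Cephalexin elongation can substantially raise Antigen 43-mediated aggregation, though the reason isn't understood. A steeper curve might therefore come from clumps, whose effect has no established size or sign, and you could wrongly report that shape promotes coordination. Without the adhesin, the sparse evidence points to equal or weaker collective motion in longer cells. Add these steps before drawing a conclusion.

1. Hold treated and untreated cells at 0.09 for twenty-five minutes, and compare clumping by microscopy or settling.
2. If Antigen 43 causes clumping, switch both arms to a deletion of its gene, flu.
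3. Check that untreated mutant and parent have similar collective motion and chemotaxis.
4. Check that elongated mutants swim normally and stay dispersed, then record the series at matched volume fractions.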